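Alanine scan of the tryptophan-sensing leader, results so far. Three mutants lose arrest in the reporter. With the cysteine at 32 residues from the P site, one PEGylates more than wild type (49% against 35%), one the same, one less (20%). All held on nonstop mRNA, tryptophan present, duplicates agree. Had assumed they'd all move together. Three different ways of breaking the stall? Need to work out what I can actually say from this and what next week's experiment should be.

Not three mechanisms yet. I can say that losing arrest doesn't produce a consistent change in accessibility at this position. Residue 32 may already be outside the tunnel, where labelling can plateau at a different level for each construct, so even the 20% mutant could be more extended. Repositioning could also explain either change, and the unchanged mutant might simply have lost a tryptophan contact.

Next week I'll scan cysteines from 20 to 45 in steps of five, running wild type and all three with and without tryptophan, plus an alanine mutant that still arrests. I'll compare where labelling falls to half of each curve's own plateau: more protected residues means more compaction. If only the arresting peptides respond, one shared failure to sense tryptophan would suffice. A mutant that still responds probably fails after binding. I'll take time courses, confirm that denatured samples label, and check that tryptophan protects wild type from puromycin on this nonstop template.

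If the wild-type boundary ignores tryptophan, I'll try two-residue steps around it, though arrest needn't involve compaction.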